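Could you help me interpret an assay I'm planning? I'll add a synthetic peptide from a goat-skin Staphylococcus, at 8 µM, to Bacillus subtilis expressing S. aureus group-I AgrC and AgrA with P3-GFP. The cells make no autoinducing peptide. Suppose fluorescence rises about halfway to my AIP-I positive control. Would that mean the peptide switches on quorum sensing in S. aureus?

Test it against AIP-I as well as alone before deciding. Some native inhibitors, including AIP-III, activate this receiver by themselves, so that rise could come from an inhibitor. Measure your window with uninduced, induced, and induced plus AIP-I wells, since it can be only twofold. Check with known inhibitors that competition works in this receiver. If your peptide raises GFP alone but lowers the AIP-I response, it may be a partial agonist here. Call it an S. aureus activator only after competition and confirmation in an S. aureus reporter.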